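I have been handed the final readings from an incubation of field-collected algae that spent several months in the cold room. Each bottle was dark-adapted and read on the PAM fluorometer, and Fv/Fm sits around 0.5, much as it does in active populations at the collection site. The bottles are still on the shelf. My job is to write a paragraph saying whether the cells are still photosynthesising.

The match with the field is tempting, but Fv/Fm only gives the potential efficiency of whatever photosystem II still fluoresces. After months in a bottle, it can stay this high with no measurable electron transport.

So I need a rapid light curve. I'll step each sample through rising irradiances E, up to a level that saturates fresh cells, and calculate relative electron transport as 0.5 × E × (Fm′ − F)/Fm′, using steady and maximum fluorescence in the light. Only measurable transport earns the word "active". Until then, my paragraph can say only that variable fluorescence persists.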